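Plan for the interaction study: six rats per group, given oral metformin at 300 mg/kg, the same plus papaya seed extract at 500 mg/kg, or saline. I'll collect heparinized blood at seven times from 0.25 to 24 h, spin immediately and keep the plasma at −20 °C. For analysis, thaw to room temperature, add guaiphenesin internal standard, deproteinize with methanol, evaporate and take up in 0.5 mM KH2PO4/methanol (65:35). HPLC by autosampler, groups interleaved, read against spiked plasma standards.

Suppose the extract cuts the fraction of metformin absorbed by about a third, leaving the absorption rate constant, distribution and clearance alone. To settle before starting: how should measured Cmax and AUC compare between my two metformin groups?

With the absorption rate constant, distribution and clearance unchanged, absorbing a third less metformin scales the whole plasma curve by two thirds. The question is whether your measurements preserve that ratio.

Seven sampling times could miss the true peak, but both curves have the same shape, so sampling them at the same times underestimates both by the same proportion. Handling losses should cancel too, since metformin is stable in frozen plasma, your standards are in plasma and the groups are interleaved.

Interference deserves a little more thought, because metformin is very polar and can elute near plasma or extract components on a reversed-phase column. At 300 mg/kg, however, peak concentrations should be roughly tens of µg/mL. An extract component would need to mimic several µg/mL at the same retention time to hide the difference, which is unlikely. Ordinary background, visible in your saline group, would mainly affect the low 24 h reading.

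Expect both Cmax and AUC in the extract group to be about 67% of those with metformin alone, with Tmax and terminal half-life unchanged. Calculated CL/F and V/F will rise about 1.5-fold, solely because the absorbed fraction fell.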